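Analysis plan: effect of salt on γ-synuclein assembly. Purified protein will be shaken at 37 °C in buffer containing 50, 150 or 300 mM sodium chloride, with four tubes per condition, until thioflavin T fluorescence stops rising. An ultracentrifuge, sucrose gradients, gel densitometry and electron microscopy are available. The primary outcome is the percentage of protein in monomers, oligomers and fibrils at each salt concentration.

Fibrils will be pelleted and quantified before any gradient is interpreted. Each reaction will be resuspended without sonication, sampled for total protein, and spun in its own buffer at 100,000g for 30 minutes. The ratio of supernatant to total concentration defines s. This order is necessary because dense oligomers that remain soluble in this spin can accompany fibrils into 50% sucrose, inflating a gradient-only fibril estimate.

Supernatants will immediately be separated on 10–50% sucrose steps at 113,000g for 4 hours, alongside unspun reaction, fresh monomer and preformed fibrils. All fractions, including the bottom, will be quantified and weighted by volume. The share of recovered supernatant protein within the monomer control's zone defines m.

We will report fibril as 100(1 − s)%, monomer as 100sm% and oligomer as 100s(1 − m)%, with gradient recovery listed separately. Microscopy will check that pellets are fibrillar and that supernatant bottom fractions are not. Residual fibrils will prompt a longer first spin.

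Because dense oligomers are documented mainly for one variant, we will assume no particular amount in any condition.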